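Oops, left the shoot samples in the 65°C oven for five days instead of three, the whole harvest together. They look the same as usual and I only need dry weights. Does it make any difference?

No, your dry weights will be fine. Shoots at 65°C usually reach constant weight within two or three days, and any further loss over another two is negligible. The whole harvest had the same treatment, so your comparisons hold too.

Let them cool in a desiccator, or a sealed box with silica gel, for 30 to 60 minutes before weighing. Take out only a few bags at a time, because dry shoots quickly pick up moisture from the air. If they've already been sitting on the bench, put them back in the oven overnight first.

Just record the drying as five days at 65°C and carry on.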